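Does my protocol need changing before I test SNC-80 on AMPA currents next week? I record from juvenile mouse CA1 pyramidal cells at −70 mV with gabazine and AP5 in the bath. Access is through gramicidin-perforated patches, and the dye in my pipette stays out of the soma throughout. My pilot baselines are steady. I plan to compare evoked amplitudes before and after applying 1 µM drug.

Go ahead as planned. Trouble arises with ruptured patches, where polyamine loss can inflate AMPA currents and mask δ-agonist enhancement unless the pipette supplies 100 µM spermine. Gramicidin pores retain polyamines, and the excluded dye shows that your membrane has not ruptured, so supplementation is unnecessary.

Divide the amplitude after 10–20 minutes of drug by baseline, and discard cells with dye entry or drifting access resistance. With gabazine present, an increase cannot reflect GABA-A disinhibition. Reports of direct enhancement are mixed, so check yours against interleaved vehicle recordings and a δ antagonist.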